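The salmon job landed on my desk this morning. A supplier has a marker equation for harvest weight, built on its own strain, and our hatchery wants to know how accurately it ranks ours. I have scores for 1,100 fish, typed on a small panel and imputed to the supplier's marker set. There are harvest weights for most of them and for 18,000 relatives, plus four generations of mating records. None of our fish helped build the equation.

I should fit score and weight together by pedigree REML, estimating both residual variances and their covariance. A sum of marker effects is fully heritable on paper, but wrong imputations and misrecorded families add variation that the pedigree cannot explain. Fixing the score's residual at zero would count that noise as genetic. At a score heritability of 0.5, I could lose about 30% of the estimated accuracy. Omitting a positive residual covariance would push it upward instead.

First I'll fit score = mean + animal + residual. If heritability is clearly below one, I'll check tags, parentage and imputation.

Then I'll add weight = fixed effects + animal + residual, with an unstructured genetic covariance matrix. I'll start from the univariate variances and small covariances, giving the score's residual at least 5% of its variance. Accuracy is the genetic covariance divided by the product of the two genetic standard deviations.

Those biases are expectations from theory, so I'll run the constrained model for comparison, adopting it only if the residual converges to zero. The hatchery gets accuracy and score heritability, each with its standard error.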